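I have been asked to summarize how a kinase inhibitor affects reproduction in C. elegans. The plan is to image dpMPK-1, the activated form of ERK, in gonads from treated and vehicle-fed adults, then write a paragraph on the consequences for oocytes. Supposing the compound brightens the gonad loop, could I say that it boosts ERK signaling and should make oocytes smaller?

Brightness won't establish that. Deleting rskn-1 brightens the loop too, yet it counters activated Ras's small oocytes at 25 °C and enlarges weak mpk-1 oocytes at 20 °C. A drug might behave similarly. Nor can lip-1 mutants anchor my scale, given the conflicting accounts of their signaling.

I'll score each gonad region separately. In place of crosses, I'll give drug or vehicle to let-60(ga89ts), mpk-1(ga111ts) and wild type, measuring oocytes at both temperatures. If images and interactions conflict, my paragraph on oocyte size will follow the interactions.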